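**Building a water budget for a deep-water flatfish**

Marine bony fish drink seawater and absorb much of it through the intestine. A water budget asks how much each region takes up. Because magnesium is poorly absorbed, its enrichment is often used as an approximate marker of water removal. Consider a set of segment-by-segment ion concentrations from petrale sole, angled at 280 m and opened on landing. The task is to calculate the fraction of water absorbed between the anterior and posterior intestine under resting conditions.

The fraction is approximately 1 − (anterior Mg²⁺/posterior Mg²⁺), but this assumes steady flow through the gut. Freshly landed fish are unlikely to meet that condition. A haul of only minutes can apparently flush seawater into the anterior intestine, even in species without a swim bladder. Magnesium there falls while sodium, chloride and osmolality rise. The formula then counts dilution upstream as absorption downstream, and overstates uptake between the two.

Obtain the inputs from sole that have survived capture and recovered in aerated seawater as cold as their habitat. Allow roughly nine days to seven weeks, using several sampling dates to confirm a plateau, as no minimum is established. Leave the fish unfed and unhandled for at least the last four days. Verify that gut fluid and plasma have nearly equal osmolality, then calculate the fraction for each individual. It may be small, and it describes fish at surface pressure.

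Use the landing samples to show how far capture shifts the answer. On their own, they cannot support a resting water budget.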